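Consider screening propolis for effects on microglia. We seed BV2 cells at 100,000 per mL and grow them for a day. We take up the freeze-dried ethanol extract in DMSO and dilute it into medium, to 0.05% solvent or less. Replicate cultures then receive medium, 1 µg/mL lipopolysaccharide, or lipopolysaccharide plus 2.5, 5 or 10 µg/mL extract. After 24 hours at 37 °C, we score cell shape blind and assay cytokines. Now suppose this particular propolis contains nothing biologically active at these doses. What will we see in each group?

BV2 cells sense lipopolysaccharide through TLR4, which switches on inflammatory cytokines and usually shifts their shape towards an enlarged, amoeboid form. An inactive extract leaves that pathway alone, so the only other thing we have added is DMSO. Could the solvent itself kill or reshape the cells? That generally takes around 1% or more over a day, and our maximum of 0.05% is roughly twentyfold lower, so we expect no appreciable effect.

In medium alone, we will therefore see healthy cells with the usual mixture of rounded and short, process-bearing forms, and low cytokine levels. With lipopolysaccharide, more cells will score as activated, and TNF-α and interleukin-6 will rise strongly. The cultures that also receive 2.5, 5 or 10 µg/mL extract will look like those given lipopolysaccharide alone, with the same raised cytokines within replicate scatter. We will see no trend with dose and no return towards the resting appearance.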